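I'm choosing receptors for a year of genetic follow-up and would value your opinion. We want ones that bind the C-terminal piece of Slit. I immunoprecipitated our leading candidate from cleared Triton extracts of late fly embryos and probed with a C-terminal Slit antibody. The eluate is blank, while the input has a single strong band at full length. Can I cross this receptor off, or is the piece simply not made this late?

Keep the candidate. Your input lacked detectable fragment, so the pull-down didn't test its binding, and that absence cannot measure cleavage either.

Reports conflict for unknown reasons, so check your own input near 80 kDa, where it can appear untreated, and 40 kDa, where collagenase can reveal it. Probe for the N-terminal fragment as evidence of cutting. Next, look for retained or lost fragment by blotting hot SDS pellet extract, dissociation medium, and supernatants and pellets from cells incubated with and without collagenase. Repeat the pull-down once the input contains fragment, remembering that digestion might alter binding.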